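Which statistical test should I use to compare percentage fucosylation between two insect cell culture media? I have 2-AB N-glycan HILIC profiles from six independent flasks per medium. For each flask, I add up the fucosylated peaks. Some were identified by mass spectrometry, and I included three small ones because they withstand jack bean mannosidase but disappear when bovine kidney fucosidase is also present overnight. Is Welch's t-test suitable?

Welch's test is reasonable, but those three peaks may not belong in your sum. Your fucosidase can include as much as roughly 0.2% β-N-acetylglucosaminidase. Given a night, this appears sufficient to strip terminal GlcNAc from scarce glycans, which mannosidase then degrades. A medium that changes GlcNAc-terminated glycans could thus seem to change fucosylation.

Before running statistics, digest retained material with glucosaminidase by itself, beside an untreated control. Movement of the three peaks indicates terminal GlcNAc. Then measure their masses to see whether they contain fucose (146.06 Da), additional GlcNAc (203.08 Da) or both. Retention shifts won't decide it, as either loss costs around half a glucose unit.

Recalculate each flask as 100 × confirmed fucosylated area / total glycan area, using undigested profiles. Keep the peaks whose fucose was already confirmed by mass, and list unresolved ones separately.

Direct evidence for this artefact is thin. You can check your own vial by seeing whether it removes GlcNAc from a non-fucosylated standard at the same substrate amount, dose and time.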